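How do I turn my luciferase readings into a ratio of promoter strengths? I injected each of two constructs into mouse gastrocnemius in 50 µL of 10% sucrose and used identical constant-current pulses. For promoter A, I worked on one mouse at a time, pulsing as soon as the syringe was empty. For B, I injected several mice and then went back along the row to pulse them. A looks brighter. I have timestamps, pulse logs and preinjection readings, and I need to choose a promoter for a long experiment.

Don't calculate that ratio yet, because B probably received a weaker field. Sucrose strengthens the field at fixed current by lowering conductance, but living muscle undoes roughly 40% of that drop in a minute and all of it within five. Even a minute's wait can cost about half the expression, enough to make equal promoters look different.

For each muscle, calculate G = I/V from the preinjection reading and from the treatment pulse. With unchanged electrode geometry, G_baseline/G_pulse estimates the field relative to uninjected tissue. Plot this against the delay. If A lies well above one and B lies near or below one, delivery differed between your groups.

You cannot repair the comparison by dividing luminescence by that number. The field estimate is approximate, expression need not be proportional to it, and delay is confounded with construct.

Repeat with the constructs in random order. Arm the stimulator first, and pulse each muscle immediately after its own injection. Confirm that the conductance ratios are similar between groups, and choose your promoter from those animals.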